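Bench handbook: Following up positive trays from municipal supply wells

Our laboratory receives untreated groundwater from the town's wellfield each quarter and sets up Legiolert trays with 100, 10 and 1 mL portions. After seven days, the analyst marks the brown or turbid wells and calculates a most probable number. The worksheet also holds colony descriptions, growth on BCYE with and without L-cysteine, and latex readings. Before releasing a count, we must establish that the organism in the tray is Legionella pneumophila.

1. Enter "presumptive L. pneumophila, identification pending" for typical colonies that grow slowly and sparsely without cysteine and react with neither serogroup 1 nor 2–14 latex. This step matters most, because some genuine strains fail both tests together, and rejecting them lowers the count. Their growth can persist on fresh cysteine-free agar, so restreaking cannot decide identity. If species testing is unavailable, leave the entry presumptive.

2. Run mip qPCR directly on well fluid, because isolating colonies first costs days and adds little. Spin 1 mL at 13,000 × g for two minutes, resuspend the pellet in 200 µL of water, and heat at 95°C for ten minutes. Add 1 µL per 10 µL reaction.

3. Use duplicate MALDI-MS as an alternative or to resolve conflicts. Test a colony or a washed, extracted pellet, and require at least one score above 2.00. "No identification" is inconclusive because it excludes nothing.

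4. Report confirmed L. pneumophila when either method identifies it, and note atypical reactions. Report mip-positive, srkA-negative samples as non-serogroup 1, since srkA marks serogroup 1. Include the cysteine result wherever a prescribed method requires it.

5. If a well does not confirm, test the other positive wells, including those in the smaller-volume trays. Competing organisms may obscure the target in larger portions.

6. Declare a false positive only after those wells also fail species testing. Identifying a cross-reactor such as Stenotrophomonas maltophilia by MALDI-MS strengthens that conclusion.

7. Seek agreement between both methods for counts above an action level. Verify latex positives too, since latex can falsely indicate serogroup 1.

The pattern in step 1 does not prove identity, and its frequency is unknown, so log each occurrence with its final identification. qPCR alone does not show viability. This procedure does not address negative trays or other water types.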